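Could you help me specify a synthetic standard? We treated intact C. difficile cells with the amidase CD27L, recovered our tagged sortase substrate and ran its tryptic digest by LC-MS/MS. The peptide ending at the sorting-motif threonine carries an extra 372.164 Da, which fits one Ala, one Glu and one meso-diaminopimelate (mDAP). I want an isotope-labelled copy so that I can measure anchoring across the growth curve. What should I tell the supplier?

A hasty order would specify a tripeptide beginning with L-Ala, and you would probably receive the wrong isomer. Stems released from intact cells by CD27L can begin at D-Glu, and a tetrapeptide missing its first alanine has exactly the tripeptide's formula. Your standard would match in mass but could elute and fragment differently.

Settle the alanine's position from your spectra before ordering.

1. Look for loss of Glu (129.043 Da) with Ala retained, leaving y ions shifted by 243.122 Da. This puts Glu first.
2. Look for loss of 89.048 Da, which puts Ala at a C terminus. An untrimmed tripeptide should instead lose 71.037 and 200.080 Da.
3. Confirm attachment through mDAP using threonine-containing y ions carrying 172.085 Da.
4. Search for the alanine-free stem at +301.127 Da, which corroborates trimming.

Require several agreeing ions that the protein's own residues cannot explain. If they support trimming, order the form with D-Glu first and D-Ala last, remembering that stereochemistry is inferred from known wall chemistry. Then check that the standard coelutes with your peptide.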